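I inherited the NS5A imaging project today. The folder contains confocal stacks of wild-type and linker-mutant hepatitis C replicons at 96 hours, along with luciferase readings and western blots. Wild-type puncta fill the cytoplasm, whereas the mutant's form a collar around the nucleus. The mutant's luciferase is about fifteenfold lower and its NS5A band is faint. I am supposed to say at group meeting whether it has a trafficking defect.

That fifteenfold drop could itself explain the collar. I need two equally impaired domain II replicons imaged beside this mutant and wild type. I'll match NS5A levels and the 96-hour to four-hour luciferase ratio, relative to wild type, then compare punctum-to-nucleus distances per cell. If the controls stay dispersed, weak replication alone isn't the explanation. If they form collars, specificity is unproven. Plasmid expression can give different patterns, so either result from it would need checking in replicons. Published findings are mixed, so I'll confirm mine across independent electroporations.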